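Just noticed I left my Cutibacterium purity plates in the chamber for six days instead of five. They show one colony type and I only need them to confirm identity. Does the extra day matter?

No, the extra day doesn't matter. Cutibacterium grows slowly and is routinely incubated for five to seven days, so six is well within the normal range. A single colony type at this stage is, if anything, slightly better evidence of purity, because slow contaminants have had longer to appear.

Go ahead and confirm the identity from these plates, using a well-isolated colony. If you are using MALDI-TOF, a thin smear overlaid with 1 µL of 70% formic acid and dried before adding matrix usually helps with this genus. Spot it in duplicate, and try a full extraction if the scores are low. The extra day makes no difference to PCR or sequencing, though a biochemical kit may specify a younger subculture.

Just record the incubation as six days, and keep the plates until the identification is back.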